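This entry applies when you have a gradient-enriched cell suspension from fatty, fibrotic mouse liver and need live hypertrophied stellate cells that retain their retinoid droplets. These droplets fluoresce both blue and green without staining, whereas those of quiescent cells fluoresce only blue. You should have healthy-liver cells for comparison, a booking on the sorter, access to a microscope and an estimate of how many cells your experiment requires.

The gate needs an upper limit on side scatter. The most granular green events look like the richest in droplets, but most come out opaque and diffusely fluorescent.

1. Fit a 100 µm nozzle and run at about 25 psi, which suits large cells. Remove debris on logarithmic forward and side scatter, then exclude doublets. If the cells are hard to locate, stain an aliquot with SYTO16.
2. Display linear side scatter against logarithmic green fluorescence (488 nm excitation, about 513/26 emission). Logarithmic scatter squeezes together the bands you must separate. Use 561 nm scatter if available, to avoid any contribution from droplet fluorescence excited at 488 nm.
3. Place the green threshold above both the healthy control and the dim population, which has no visibly fluorescent droplets.
4. Split the bright cloud into medium and high scatter bands, and test-sort each. Channel values do not transfer between instruments.
5. Classify 100–200 cells per band as intact, opaque or non-fluorescent, using phase contrast and green fluorescence. Rerunning them on the sorter is insufficient, because opaque cells also glow. Calculate f as the number with fluorescence confined to distinct droplets divided by all cells counted.
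6. **Set the ceiling where opaque cells start to dominate, and collect the medium band.** This choice matters most. Expect roughly half to be intact, and try a lower ceiling if too many are opaque.
7. Sort at least N/(f × r) events, where N is the number of intact cells required and r is your measured recovery. Allow two to three times N before handling losses.
8. Recheck the product and use it that day, because the opaque fraction grows in culture. Pick visibly intact cells for single-cell work. Bulk samples will contain some opaque cells.

Experience is limited to one diet model and one sorter, and preparations vary widely, so always confirm the boundary by microscopy. Whether opaque cells are dead or damaged by sorting is unproven.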